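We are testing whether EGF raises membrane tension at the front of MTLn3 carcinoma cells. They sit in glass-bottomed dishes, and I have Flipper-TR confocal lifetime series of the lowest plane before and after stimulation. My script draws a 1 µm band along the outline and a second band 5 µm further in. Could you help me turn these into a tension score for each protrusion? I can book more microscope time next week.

The usual score is the outer band minus the inner band, but it comes out positive even without protrusion. Membrane adhering to glass reads around 0.25 ns lower than free membrane, and the outer band includes free membrane bending upward. The resulting rim spans 1–2 µm, survives actin arrest and appears at stationary and retracting edges too. Your inner band also sits within the gradient you want to measure.

Replace the bands with a profile reaching at least 10 µm inward, and treat sectors advancing faster than 0.2 µm/min as protrusions. Next week, image cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Match their shapes to your other cells, ideally using micropatterns, where this baseline is best supported. The rim ends where the arrested profile flattens.

At each distance, calculate Δτ(d) = τ_unarrested(d) − τ_arrested(d). Score each protrusion by its slope beyond the rim, and report absolute lifetime there too. Actin-driven tension should give a long, roughly linear decline. For your existing movies, omit the outer 2 µm from the fits.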